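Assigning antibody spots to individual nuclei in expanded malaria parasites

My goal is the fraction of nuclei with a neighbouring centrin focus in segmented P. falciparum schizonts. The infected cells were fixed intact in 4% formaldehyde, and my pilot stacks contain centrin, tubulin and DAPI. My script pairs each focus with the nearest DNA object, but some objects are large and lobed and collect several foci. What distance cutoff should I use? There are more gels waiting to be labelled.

Accepted answer: Those lobed objects are probably several nuclei fused by thresholding. No cutoff will repair that denominator, so separate them first.

On your next gel, add DyLight 488 NHS ester at 10 µg/mL to the secondaries and DAPI, keeping the antibodies in other channels. Make this mixture in PBS containing 3% BSA. It is tempting to omit albumin because it competes for an amine-reactive dye, but the diluent decides what you see. Plain PBS brings out rhoptries and centriolar plaques, whereas BSA brings out the host membrane, parasite plasma membrane and nuclear envelope. An earlier BSA block won't substitute.

Shake gently for 2.5 hours at room temperature in darkness, wash, and re-expand in water. Acquire slices 0.2–0.3 µm apart, calculate DAPI minus NHS, and threshold the difference automatically. Removing the rim signal deepens the gaps between neighbours. Review the surfaces for fusions, splits and eroded interiors, then rerun your pairing script.

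The contrast benefit hasn't been quantified, so first confirm that nuclear rims stand out against a piece of the same gel stained without BSA.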